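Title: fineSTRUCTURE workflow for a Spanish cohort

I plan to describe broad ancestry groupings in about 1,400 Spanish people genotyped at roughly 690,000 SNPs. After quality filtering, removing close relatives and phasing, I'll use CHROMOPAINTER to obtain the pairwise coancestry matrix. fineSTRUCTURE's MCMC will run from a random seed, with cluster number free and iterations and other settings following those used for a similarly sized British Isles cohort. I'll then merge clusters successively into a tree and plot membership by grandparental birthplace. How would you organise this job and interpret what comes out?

Let's start with what the British settings rely on: dense, well-phased SNPs from unrelated, weakly differentiated people. We have similar material and a similar sample size, so the search should be comparably difficult.

Could our chain stick near its starting point? It could shuffle individuals among small, similar clusters, but to change broad groupings it would have to miss the strongest coancestry contrasts despite repeated split and merge proposals. That is unlikely, and a second seed checks it cheaply.

We could also overread the tree. Locally drifted groups can separate high up, so we should treat branches as summaries of similarity, without reading them as dated population splits.

So we can proceed as planned. We phase and paint by chromosome in parallel, estimating the switch and mutation parameters and the normalising factor c from our own data. We sum the chunk counts, run the MCMC, compare traces and pairwise assignments between seeds, and build the tree. Then we map several coarse cuts, using people whose grandparents were born close together. We should expect reproducible, geographically coherent broad groups with blurred boundaries, plus some small local clusters, reflecting shared ancestry and historically restricted marriage.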